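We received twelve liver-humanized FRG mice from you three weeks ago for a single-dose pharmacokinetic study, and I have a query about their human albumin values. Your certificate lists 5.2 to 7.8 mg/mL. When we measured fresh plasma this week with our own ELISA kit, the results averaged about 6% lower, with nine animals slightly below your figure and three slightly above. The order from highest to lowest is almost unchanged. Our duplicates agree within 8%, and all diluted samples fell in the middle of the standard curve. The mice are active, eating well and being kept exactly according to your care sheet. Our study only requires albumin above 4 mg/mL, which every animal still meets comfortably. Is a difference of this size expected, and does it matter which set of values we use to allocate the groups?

Yes, a 6% difference is well within what is expected, and either set of values would give you a sound allocation. Albumin ELISAs commonly differ by 10 to 15% between runs or laboratories, because of different calibrators and antibodies and the very large dilutions involved. The animals also vary a little over three weeks. With the ranking preserved, good duplicates and healthy mice, nothing here suggests graft loss, and there is no need to repeat the assay.

I would use your own values, as they are closest to dosing and will be comparable with any later measurements on your kit. Use them for all twelve animals, without mixing the two sets. Rank the mice by albumin, divide them into blocks equal in size to the number of groups, and randomise within each block, checking that body weights are reasonably balanced. Record the certificate figures as the values at shipment and go ahead as planned.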